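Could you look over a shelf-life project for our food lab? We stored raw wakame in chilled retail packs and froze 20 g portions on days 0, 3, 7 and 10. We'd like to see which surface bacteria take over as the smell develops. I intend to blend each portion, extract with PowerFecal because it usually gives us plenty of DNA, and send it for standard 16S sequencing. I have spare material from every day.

A quick analysis could mistake poor detection on day 0 for the later arrival of new bacteria. Blending releases chloroplast DNA, which takes up 16S reads, especially when bacteria are scarce. Swabs also damage the tissue, and bead-beating kits can add to the carryover.

Instead, cut 1.5–5 g of thawed blade into similar pieces and cover with sterile phosphate-buffered saline plus 1% BFR Peroxyvir, a detergent–enzyme cleaner. Agitate at 180 rpm and 25 °C for two hours. Spin for 15 minutes at 300 × g, discard the debris, and spin the liquid for 10 minutes at 10,000 × g and 4 °C.

Wakame is an alginate-rich kelp, so choose purity over yield and try QIAamp Fast DNA Stool on the pellet. If PCR works only after tenfold or hundredfold dilution, purify again.

I can't promise this transfers to softening, packaged tissue. Compare it with your plan on spare triplicates from days 0 and 10, including reagent blanks. Choose by bacterial reads, replicate agreement and chloroplast fraction, then use one procedure throughout.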